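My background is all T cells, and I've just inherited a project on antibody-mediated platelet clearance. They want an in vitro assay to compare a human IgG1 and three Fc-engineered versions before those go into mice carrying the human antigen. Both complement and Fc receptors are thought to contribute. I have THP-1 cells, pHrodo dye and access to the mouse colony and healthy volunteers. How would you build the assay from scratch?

I'd measure THP-1 uptake of pHrodo-labeled platelets from your antigen-positive mice. Collect into citrate and wash with 1 µM prostaglandin E1 at room temperature to limit activation.

Differentiate THP-1 with 25 nM PMA for two days and rest for one. Opsonize labeled platelets with 0.01 to 10 µg/mL antibody, add ten per macrophage for an hour at 37°C, then detach and read by flow.

Compare 10% active and heat-inactivated human serum, with hirudin, each with and without Fc receptor blockade, to separate the pathways. Include isotype and cytochalasin D controls, and preabsorb serum on mouse cells to remove natural anti-mouse antibodies.

Confirm the ranking with mouse macrophages and fresh mouse serum, since Fc engineering can behave differently across species. For human relevance, use volunteer platelets, autologous serum and monocyte-derived macrophages.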